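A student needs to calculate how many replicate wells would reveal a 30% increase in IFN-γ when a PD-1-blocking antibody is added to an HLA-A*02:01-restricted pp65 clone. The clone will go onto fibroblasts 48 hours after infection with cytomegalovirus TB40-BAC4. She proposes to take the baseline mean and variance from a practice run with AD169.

**What could invalidate her calculation?** There may be no baseline response to increase. Such clones can recognize AD169 yet release only background IFN-γ against TB40-BAC4 on this schedule.

**Is that outcome certain?** No. Laboratories differ, and engineered T cells cultured with targets throughout infection do respond to TB40.

**Where should her numbers come from?** She should pilot her own stock and clone, adding cells at infection or 48 hours later at equal dose, beside uninfected, peptide-loaded and AD169 controls. She should then calculate replicates from a condition where TB40-BAC4 clearly exceeds background.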